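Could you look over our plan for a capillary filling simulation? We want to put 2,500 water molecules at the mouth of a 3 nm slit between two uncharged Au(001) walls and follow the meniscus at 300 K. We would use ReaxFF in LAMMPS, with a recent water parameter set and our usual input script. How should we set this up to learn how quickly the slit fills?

Most people would keep the default EEM charge equilibration and confirm that the cell is neutral. That total stays at zero even when the phases carry large opposite charges. On an open Au(001) surface, EEM with water parameters developed for ACKS2 leaves the gold strongly positive and the water equally negative within 100 ps. A slit is a different geometry, but it has the same interface, and such charging could distort your filling rate.

Look up which scheme your water parameters were fitted for. I would start with ACKS2 and parameters developed for it, using `fix acks2/reaxff` with charges updated every step. On the open surface, this shrinks the charge about fifteenfold.

Next, run 100 ps with water touching both walls. Sum the charges on the water and on each gold layer, then divide the water's total by 2,500. Borrowing the rough guides for droplets, a few thousandths of an electron per molecule is small and several hundredths is large. Start timing the meniscus once your value is in the small range.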